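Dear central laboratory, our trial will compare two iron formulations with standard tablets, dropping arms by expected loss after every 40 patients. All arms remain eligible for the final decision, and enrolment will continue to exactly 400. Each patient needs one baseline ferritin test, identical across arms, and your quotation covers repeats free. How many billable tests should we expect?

Reply: Repeat assays are what usually upset a budget, but yours cost nothing. The design does catch the eye, since early outcomes decide which groups get more data. That can raise familywise false positives even at a fixed total, probably because a dropped arm keeps a misleading estimate, and it is why such trials enlarge their first stage before tuning a stopping threshold.

For that to affect your bill, however, the count would have to depend on which arms continue or which is declared better. It depends on neither. A patient diverted from one arm takes the same test in another, and recruitment reaches 400 whether the verdict is right or wrong. Expect 400 billable tests, and place the usual order.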